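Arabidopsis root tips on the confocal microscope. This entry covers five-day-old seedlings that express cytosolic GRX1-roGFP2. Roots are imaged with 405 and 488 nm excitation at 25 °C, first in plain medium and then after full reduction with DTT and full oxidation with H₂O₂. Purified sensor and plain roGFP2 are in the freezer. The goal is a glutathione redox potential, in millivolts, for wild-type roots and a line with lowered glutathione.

1. Identify the exact construct. An N-terminal GRX1 can make roGFP2's midpoint roughly 10 mV more negative. Catalysis cannot shift an equilibrium, but an attached domain may alter the stability of the disulfide.
2. Equilibrate both purified proteins for 2–3 hours in degassed pH 7.0 buffers containing graded reduced/oxidized DTT (standard potential −323 mV). The evidence for the shift is limited, and parallel curves let you check it.
3. Obtain the oxidized fraction as OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where R is the background-corrected 405/488 ratio and k is oxidized/reduced intensity at 488 nm. Calibrate roots and solutions separately, because their signals differ.
4. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to each titration. Keep a reproducible gap, since it reflects the proteins.
5. Convert root OxD with the fusion's E°′, or −290 mV if you skipped titration. The familiar −280 mV would make both lines about 10 mV too oxidizing.
6. Subtract 59.16 × (pH − 7) mV, and state the midpoint and pH so others can compare.
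7. Distrust readings outside 10–90% oxidation, where the response flattens.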